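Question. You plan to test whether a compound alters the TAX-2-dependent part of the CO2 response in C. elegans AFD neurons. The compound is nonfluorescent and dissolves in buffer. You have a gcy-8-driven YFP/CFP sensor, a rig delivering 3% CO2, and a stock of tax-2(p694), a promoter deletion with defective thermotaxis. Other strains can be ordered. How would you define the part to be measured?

Model answer. Optical interference is the obvious concern, but the compound doesn't fluoresce.

The harder issue is that defining a dependent component requires a condition with none of it. A manipulation that merely reduces something makes its remaining effects look independent. Speech software set to remove a speaker's vowel variation can leave much of it in the headphones, probably through tracking errors, so continued corrections prove little about the need for hearing.

Here p694 is the unverified zero. AFD's late rise is enhanced in it, but absent in the null tax-2(ot25), for reasons still unknown. Relying on p694 would wrongly exclude that rise from the drug test.

Order ot25, cross in the same sensor, and image both mutants and wild type, with and without compound, using 10–20 animals per group. Define dependence from the null, scoring dip, late rise and removal spike separately, because neither allele removes everything. The null dims gcy-8 sensors, so keep and genotype dim progeny, lengthen exposures, and match the wild-type settings.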